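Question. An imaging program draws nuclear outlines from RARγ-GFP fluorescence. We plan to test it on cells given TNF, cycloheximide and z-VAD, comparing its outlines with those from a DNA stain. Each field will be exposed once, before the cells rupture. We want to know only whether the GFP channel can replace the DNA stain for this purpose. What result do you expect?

Model answer. Photobleaching is of little concern with one exposure per field. The plan does follow a lone nuclear protein through a death treatment, which cannot reveal whether it is released selectively or along with others. That matters whenever movement is taken as evidence of regulation, and this cocktail indeed releases RARα as well as RARγ.

But the question here is only whether fluorescence marks the nucleus. Cytoplasmic GFP blurs that boundary however it arrives, so no result for a second receptor could change the answer.

Expect good agreement in untreated cells, and enlarged or missed outlines as RARγ-GFP moves out. Run the comparison as planned, and keep the DNA stain if the outlines diverge.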